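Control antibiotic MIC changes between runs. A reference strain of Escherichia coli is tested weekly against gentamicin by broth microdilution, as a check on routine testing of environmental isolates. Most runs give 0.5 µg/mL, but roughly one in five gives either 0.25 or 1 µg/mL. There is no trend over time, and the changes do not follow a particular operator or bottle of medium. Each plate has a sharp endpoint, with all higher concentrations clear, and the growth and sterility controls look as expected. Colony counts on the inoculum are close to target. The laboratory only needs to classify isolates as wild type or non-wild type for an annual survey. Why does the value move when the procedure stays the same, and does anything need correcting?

Nothing needs correcting. Results within one twofold dilution of the usual value are normal for broth microdilution, and 0.25 to 1 µg/mL is the accepted gentamicin range for E. coli ATCC 25922, if that is your strain.

The value moves because the test reports a continuous response in doubling steps. Tiny differences in inoculum, pipetting or incubation decide whether a borderline well grows, which shifts the result by a whole step while leaving the endpoint sharp.

Keep logging the control, and investigate only if it falls out of range or settles persistently at one limit. For the survey, use the current EUCAST epidemiological cut-off for each species. Isolates at the cut-off or one dilution above are the ones worth repeating, since this variation could change their classification.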